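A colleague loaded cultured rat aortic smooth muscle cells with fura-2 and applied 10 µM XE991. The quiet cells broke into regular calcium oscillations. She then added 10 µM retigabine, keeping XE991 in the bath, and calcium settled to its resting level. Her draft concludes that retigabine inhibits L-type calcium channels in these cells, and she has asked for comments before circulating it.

Measure how much Kv7 current survives the XE991 before naming another target. At 10 µM, it can leave roughly half the current through Kv7.5-containing channels, and retigabine can push that remainder above baseline. Kv7.4 is mostly blocked and barely recovers. Oscillations cannot distinguish these cases, because partial block can trigger them.

She should voltage clamp the cells in vehicle (Iv), XE991 (Ix), and both drugs (Ir), using Kv7.4-expressing cells for comparison. Recovery is (Ir − Ix)/(Iv − Ix), and a value near or above one means that Kv7 channels could explain her result. Quantitative PCR, supported by immunostaining, will show whether Kv7.5 dominates her culture.

She should then record voltage alongside calcium. Rescue predicts repolarization as the oscillations stop, and a weaker reversal as block deepens. Calcium channels become a good suspect if retigabine still works after verified, near-complete block.

The current rescue is known from transfected Kv7.3/7.5 channels, and findings differ between laboratories, so she needs these checks before rewriting the draft either way.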